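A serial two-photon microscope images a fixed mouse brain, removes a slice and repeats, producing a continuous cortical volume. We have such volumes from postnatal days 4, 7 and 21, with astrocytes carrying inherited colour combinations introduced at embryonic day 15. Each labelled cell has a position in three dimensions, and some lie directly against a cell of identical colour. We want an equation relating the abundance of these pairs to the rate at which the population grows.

A close pair, or doublet, appears when an astrocyte divides and disappears when its daughters move apart. A fixed volume contains every pair that has yet to separate, whatever its age.

Let N be the number of labelled cells, D the number of doublets, b the division rate per cell and s the separation rate per doublet. Neglecting death and repeat division within doublets gives

dN/dt = bN and dD/dt = bN − sD.

The fraction of cells in doublets, f = 2D/N, therefore obeys

df/dt = 2b − (s + b)f.

At balance, f = 2b/(s + b). Reading f as proportional to division requires fast, constant separation. If both rates fall by the same factor, f is unchanged, and if both approach zero, f freezes. Maturing cortex behaves roughly this way, with f near 0.2 from P4 to P21 although division nearly ceases.

One value of f cannot determine two rates, so each needs its own measurement.

1. Establish sisterhood from colours rarer than 2% and spacing below 600 µm, calibrating that limit on the rarest labels.
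2. Obtain f per animal, including at P21, by counting cells within one mean nuclear diameter of a sister, about 6 µm in 3D, and dividing by all labelled astrocytes scored.
3. Assess division with EdU or Ki67 in matched sections. Ki67-negative doublets are not cycling, although their birth dates remain unknown.
4. Assess separation from distances between EdU-positive sisters after 24-hour and 48-hour delays ending at P4 and at P7. Spacing should increase with delay and decrease with age.
5. Compare depths. Doublets spanning the cortex while EdU-positive pairs favour upper layers indicate that many doublets are older.

Base statements about proliferation on step 3, and use f to describe arrangement. Evidence for stalled separation is indirect, so repeat steps 3 to 5 before applying this reasoning to other regions or ages.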